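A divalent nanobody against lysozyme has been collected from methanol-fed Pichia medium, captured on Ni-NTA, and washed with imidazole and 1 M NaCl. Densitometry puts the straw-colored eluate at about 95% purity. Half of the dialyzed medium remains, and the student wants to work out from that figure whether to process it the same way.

Densitometry divides target stain by total protein stain, so it misses Pichia's yellow pigment. That pigment binds the nanobody and follows it through salt and imidazole. Removal therefore requires breaking their association while the resin holds the protein. Wash with 20 column volumes of buffer containing 1% lauryldimethylamine N-oxide (LDAO), then 30 without detergent, and elute. Triton X-100 cannot replace LDAO. Since pigment absorbs near 400 nm, success means no detectable absorbance at 350–500 nm. The evidence is narrow, so first compare recovery and binding with an untreated portion.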